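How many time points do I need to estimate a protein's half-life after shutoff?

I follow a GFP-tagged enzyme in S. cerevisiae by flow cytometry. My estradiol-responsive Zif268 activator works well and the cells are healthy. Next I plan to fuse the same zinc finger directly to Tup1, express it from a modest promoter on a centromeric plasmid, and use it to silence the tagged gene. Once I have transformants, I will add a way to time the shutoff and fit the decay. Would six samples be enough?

Best answer: Change the repressor before choosing time points, because you may never get a culture to sample. Zif268–Tup1 can prevent pickable colonies even with a modest promoter on a centromeric plasmid. Its nine-base site turns up dozens of times in the genome, and the likely trouble is silencing of essential genes. Your healthy activator does not test for that.

Make TetR–Tup1 instead, with an SV40 nuclear localisation signal in the linker, and express it from the HAC1 promoter. Put four tet operators in your gene's promoter. TetR recognises a 19-base operator, and this fusion represses strongly while letting colonies grow normally. The growth evidence is only qualitative, so plate an empty-vector control alongside it.

This also gives you a timer. Grow the cells with 50 µM tetracycline, wash it out, and check when the transcript has fallen. Six samples across two or three apparent half-lives after that point make a reasonable pilot. Subtract the growth rate from the fitted decay rate, then divide ln 2 by the remainder.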